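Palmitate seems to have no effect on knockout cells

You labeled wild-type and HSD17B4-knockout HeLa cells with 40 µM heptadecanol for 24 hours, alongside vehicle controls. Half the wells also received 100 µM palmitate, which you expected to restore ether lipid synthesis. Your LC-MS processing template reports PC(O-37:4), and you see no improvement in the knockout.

Judge rescue from the phosphatidylethanolamine PE(O-39:7), keeping the phosphatidylcholine PC(O-37:4) as a separate, secondary result. Normalize to class standards and protein, and deduct the matched unlabeled wells. Check whether palmitate lifts the knockout's PE toward wild type, both treated and untreated.

When peroxisomal beta-oxidation is missing, ether PC labeling can remain flat despite nearly complete PE recovery. Palmitate also depresses wild-type ether PC considerably, so summing both understates fold recovery and lowers the comparison level. Few conditions have been tested, so confirm that other labeled ether PEs follow.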